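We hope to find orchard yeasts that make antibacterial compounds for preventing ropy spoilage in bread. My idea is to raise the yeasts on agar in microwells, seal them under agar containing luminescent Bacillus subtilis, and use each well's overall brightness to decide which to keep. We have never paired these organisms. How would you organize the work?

Begin by comparing your agar layer with Bacillus added in broth. In agar, a strong producer can be encircled by glowing survivors, making its well bright enough to reject. Broth is distinctly more accurate for a Staphylococcus aureus reporter, whereas Escherichia coli Xen14 shows little difference, so let known strains decide for your pairing.

Prepare both versions with known producers, one of them making a hydrophobic antibiotic, a fast-growing inactive yeast, Bacillus alone and blanks lacking Bacillus. Start with 100 µL of reporter at 5 × 10^5 CFU/mL. Collect light readings and pictures at 24 and 48 hours, checking for luminous circles. Go with broth if the producers become as dark as the blanks and the inactive yeast leaves plenty of light.

Then test each orchard yeast in three wells. Require a signal no greater than the blanks' mean plus four of their standard deviations. Many such hits can fail a second test, so spot them on Bacillus lawns and take those with clear halos into baking trials.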